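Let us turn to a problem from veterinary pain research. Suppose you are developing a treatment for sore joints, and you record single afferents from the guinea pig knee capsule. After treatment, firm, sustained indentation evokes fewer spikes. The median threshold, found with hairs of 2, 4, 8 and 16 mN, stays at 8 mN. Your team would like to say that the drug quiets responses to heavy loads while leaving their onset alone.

A physiologist would notice that each hair doubles the force. A threshold could climb from 4.5 to 7.5 mN and still read 8, so those medians cannot establish that onset is spared. Instead, drive a feedback-controlled probe through a continuous ramp, with identical tip and speed across groups, and take the force at the first spike. Claim selectivity only if the confidence interval for the change excludes a meaningful shift. Support for the ramp's advantage is still indirect, and you can test it by measuring the same afferents both ways.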